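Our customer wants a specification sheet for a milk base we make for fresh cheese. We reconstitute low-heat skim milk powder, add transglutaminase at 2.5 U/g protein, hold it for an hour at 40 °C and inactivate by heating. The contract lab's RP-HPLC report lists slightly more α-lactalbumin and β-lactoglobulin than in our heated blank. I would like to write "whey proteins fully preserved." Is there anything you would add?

Please hold that claim. Transglutaminase cannot produce whey protein, so an increase beyond the lab's repeatability means something else is being counted. The likely contributor is cross-linked protein eluting in the same windows, and it can outweigh a real fall in monomer. Rounding down to 100% would leave that loss hidden.

Make the base with 0, 1, 2.5 and 3 U/g under identical heating, and set aside an unheated sample. Ask for non-reducing SDS-PAGE on a 4–20% gel, with milk protein standards and calibrated densitometry. Divide each whey monomer amount by that in the heated blank. A decline with dose shows modification and overrides the HPLC report.

For supporting evidence, request Dumas nitrogen on pH 4.6 supernatants filtered at 0.45 µm. Convert with the factor 6.38, accounting for dilution and non-protein nitrogen, and compare with the blank. Have those filtrates checked on the gel for soluble cross-linked products.

If both tests rule out a meaningful loss, state the measured retention and its uncertainty. For now, the sheet can only say that preservation has not been verified.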